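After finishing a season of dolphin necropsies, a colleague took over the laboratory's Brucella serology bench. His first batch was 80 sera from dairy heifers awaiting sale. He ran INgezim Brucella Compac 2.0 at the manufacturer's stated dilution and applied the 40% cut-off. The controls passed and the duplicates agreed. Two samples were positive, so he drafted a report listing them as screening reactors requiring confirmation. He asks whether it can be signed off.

The report can be signed off as written. The dilution becomes a concern when this kit is used outside the species for which it was validated. A blocking assay treats any interference with its antibody as inhibition, and dolphin serum at livestock dilutions can interfere enough to make unexposed animals appear positive. For dolphins, one would start provisionally at 1:20 and check that choice with known-negative and culture-positive sera.

This batch came from dairy heifers. The manufacturer's dilution and cut-off were established for cattle, so no transfer between species has taken place. There is no reason to assemble new reference panels or repeat the plates with more dilute serum. Doing so would depart from the validated procedure and might turn a weak true positive into a negative.

His acceptable controls and consistent duplicates support the ordinary reading, which is 78 negative animals and two screening reactors. His wording is also appropriate, since an antibody result alone does not prove infection. Release the report and send both reactors through the usual notification and confirmation procedure.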